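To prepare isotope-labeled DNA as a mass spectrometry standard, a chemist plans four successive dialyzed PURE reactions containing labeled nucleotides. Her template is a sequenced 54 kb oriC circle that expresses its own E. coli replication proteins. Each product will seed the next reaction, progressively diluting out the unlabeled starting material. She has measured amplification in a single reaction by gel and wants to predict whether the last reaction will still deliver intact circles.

A quick competition calculation would predict unavoidable takeover by shortened circles, because it assumes that some exist initially or that their formation rate cannot be changed.

Let R be the ratio of short to full-length circles. Each round multiplies R by their relative amplification advantage, s, and adds a contribution, m, from newly formed circles. Dilution leaves the ratio unchanged, so R(n+1) = sR(n) + m. After n rounds,

R(n) = s^n R(0) + m(s^n − 1)/(s − 1).

For clean starting DNA, the first term vanishes and contamination is proportional to m. Lowering formation, which probably involves breakage and religation, can therefore preserve a short series even while proteins are shared.

She should add 8% (w/v) dextran 200,000 to every reaction and its surrounding buffer, diluting each product by its full-length supercoiled fold amplification. Because dextran's effect on m is inferred, she should compare all four rounds with an untreated series on gels and sequence the finished material. The equation also shows the limits: existing parasites still multiply, and a long series may need compartments.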